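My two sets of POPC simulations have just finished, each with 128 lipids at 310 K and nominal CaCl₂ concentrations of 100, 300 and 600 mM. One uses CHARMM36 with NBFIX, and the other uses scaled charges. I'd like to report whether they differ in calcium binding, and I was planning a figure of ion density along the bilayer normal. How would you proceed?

Your densities will come from both hydrated and lipid-bound calcium, which occupy overlapping depths. NBFIX hinders direct contact, so it can bind far fewer ions while barely changing that figure.

Instead, count ions within 0.325 nm of any phosphate or carbonyl oxygen, once each per frame. Average, divide by 128, and plot against actual bulk concentration, calculated as 55.5 M times the calcium-to-water ratio farthest from the bilayer.

If you introduce phosphatidylserine, count its carboxylate oxygens too, and test both models again, because NBFIX might no longer bind less.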